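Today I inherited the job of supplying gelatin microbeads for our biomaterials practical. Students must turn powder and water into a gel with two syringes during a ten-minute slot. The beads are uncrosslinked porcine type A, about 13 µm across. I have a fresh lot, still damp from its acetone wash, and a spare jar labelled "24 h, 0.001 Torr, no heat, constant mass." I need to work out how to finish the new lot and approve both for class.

Copying the label is tempting, but high vacuum makes these beads slow to wet even at room temperature. They only stick under shear once their surfaces are hydrated. With mixing over in less than two minutes, my students would probably waste much of their effort on beads that cannot yet bond. Drying is therefore my main decision.

1. I will spread the damp lot thinly, with ventilation suitable for acetone, for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. When repeat weighings agree, I will cap it without any time on the pump.

2. I will pipette 20 µL of water onto a little powder and look for it to vanish in about a second. The balance cannot tell me this.

3. I will put 400 mg of beads in one syringe and 1.6 mL of water in the other, exclude air, and mix at 25 °C for 100 back-and-forth cycles, one per second.

4. I will read the storage modulus immediately, using parallel plates at 25 °C, 1 Hz and 0.5% strain. At this bead size, I expect on the order of a hundred pascals, or several kilopascals with 200 cycles.

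5. If the drop lingers or the gel is weak, I will mix three portions immediately and three after 60 minutes in water. Recovery would mean that hydration was limiting, and that lot would keep the rest. Cycles, air and bead size must match, since a volume of air equal to the water can raise stiffness roughly tenfold, and coarser beads can lower it severalfold.

The spare jar gets the hour's soak by default, so I will start those syringes before class. I don't know whether storage over desiccant or in humid air matters, so I will repeat the droplet and resting checks on stored powder.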